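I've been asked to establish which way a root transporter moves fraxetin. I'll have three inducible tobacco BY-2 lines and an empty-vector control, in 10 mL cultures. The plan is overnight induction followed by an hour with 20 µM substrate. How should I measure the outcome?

Living cells can alter what I feed them, and an assay tuned to one structure reports its relatives as missing. I remember this from the sugar chain heparan sulfate: antithrombin binds only some of its 3-O-sulfated motifs, so binding can vanish while most of that modification remains.

My unseen relatives would be fraxetin glycosides, which BY-2 cells make quickly and store. An exporter can shrink that large reserve while raising free fraxetin inside, so the parent alone could point me to import.

I'll first locate derivatives by LC-MS of fed and unfed controls. Then I'll feed equally dense, identically induced cultures, filter, and immediately freeze cells and medium. In each I'll total the moles of parent and conjugates, using fraxin as the glycoside standard. Provided recoveries match, a smaller cellular share than in controls, with more outside, supports export, and the opposite supports import.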